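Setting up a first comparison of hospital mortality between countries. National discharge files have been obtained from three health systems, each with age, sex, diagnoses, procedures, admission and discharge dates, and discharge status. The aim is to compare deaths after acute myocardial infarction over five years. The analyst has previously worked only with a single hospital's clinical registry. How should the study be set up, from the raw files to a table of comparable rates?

Start with age and sex standardized in-hospital mortality within 30 days of admission. Unlike registry records, rows may represent ward stays or transfers, so first ask each supplier what a row means and whether deaths shortly after arrival are included. Billing these as outpatient visits flatters a system's mortality.

- Map files to one format, checking death codes and diagnosis definitions.
- Select acute admissions aged 45 and over with a principal diagnosis of ICD-10 I21 or I22 (ICD-9 410, excluding subsequent care).
- Merge transfers using patient identifiers. Without them, exclude transfers out everywhere and test the effect.
- Check totals against national publications. Unusually few day-zero deaths suggest omissions.
- If recording differs, add missing emergency department infarction deaths to numerator and denominator. Lacking those records, exclude all stays with identical admission and discharge dates in every country, which understates absolute mortality.
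- Standardize directly to the pooled infarction cohort, leaving comorbidity for sensitivity analysis because coding depth varies.

Tabulate admissions, deaths, crude and standardized rates (before and after any correction), 95% intervals and median stay by country and year. Shorter stays hide deaths, so prefer linked 30-day mortality if all three countries can supply it.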